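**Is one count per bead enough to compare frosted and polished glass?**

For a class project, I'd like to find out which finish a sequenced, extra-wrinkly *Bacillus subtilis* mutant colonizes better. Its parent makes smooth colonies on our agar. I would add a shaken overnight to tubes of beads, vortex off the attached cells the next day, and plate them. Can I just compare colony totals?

Most people would start with totals, but that credits every colony to the mutant. In shaken *Pseudomonas fluorescens* bead assays, a sequenced wrinkly *wspF* culture can give roughly a third smooth colonies. That rests on bench observation of one clone, so treat your *Bacillus* culture's purity as unknown until plated.

Disperse, dilute and plate the overnight as well as each bead harvest, and tally smooth and wrinkly colonies separately. Report wrinkly and total colony-forming units for both stages, then compare the finishes using the wrinkly count per bead.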